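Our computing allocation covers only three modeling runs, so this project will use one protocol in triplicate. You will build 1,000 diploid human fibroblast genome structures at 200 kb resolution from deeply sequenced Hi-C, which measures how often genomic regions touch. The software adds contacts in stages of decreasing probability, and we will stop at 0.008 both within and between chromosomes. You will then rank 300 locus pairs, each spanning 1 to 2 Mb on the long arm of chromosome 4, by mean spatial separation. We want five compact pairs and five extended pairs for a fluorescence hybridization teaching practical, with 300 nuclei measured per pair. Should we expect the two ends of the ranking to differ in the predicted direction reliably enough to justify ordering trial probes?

The stopping threshold deserves a look first, since we cannot vary it. A cutoff of 0.008 omits contacts present in fewer than about one percent of structures. That mostly affects distant and interchromosomal contacts, so it could alter how territories pack or where they sit in the nucleus. Our pairs are only five to ten beads apart, where contacts are generally much more frequent and deep sequencing measures them well. Their separations should be governed mainly by local restraints added earlier, and a general change in compaction is unlikely to swap the extremes.

Selecting ten pairs from 300 could also reward noise. However, 1,000 diploid structures give us 2,000 distances per pair. If their spread is around 40 percent of the mean, the standard error is about one percent, far below the likely range across pairs. The triplicates will show variation between runs, though not shared bias, so the measured contrast may be smaller than predicted without changing direction.

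Contact frequency is not the same thing as mean distance, and a pair that loops in a minority of cells can otherwise lie far apart. That could misplace an individual pair, but each modeled distance also reflects contacts along the whole intervening chain. The ranking will partly track genomic span too, with compact pairs tending toward 1 Mb and extended pairs toward 2 Mb. For a practical that asks only which pairs are farther apart, this works in our favor.

At the microscope, we would expect separations of several hundred nanometers to about a micrometer. Allowing a spread of 300 nm, including student measurement error, 300 nuclei give a standard error near 17 nm per pair, or 25 nm for a difference. Even a 150 nm contrast would be clear, before averaging five pairs per group.

Ordering the trial probes is justified, and we should proceed as planned. The extended group is very likely to measure farther apart on average than the compact group.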